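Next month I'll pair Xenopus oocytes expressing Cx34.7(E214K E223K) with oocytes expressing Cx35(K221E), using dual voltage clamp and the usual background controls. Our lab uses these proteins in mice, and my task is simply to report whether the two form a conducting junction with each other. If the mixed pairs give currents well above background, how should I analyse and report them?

Analyse them in the ordinary way and report that the two proteins couple.

Oocyte recordings call for a mammalian retest when they show an engineered connexin coupling to itself and that finding would prompt a redesign for mammalian use. Self-coupling can appear in oocytes while being undetectable in mammalian cells. Your question, however, concerns Cx34.7(E214K E223K) joining Cx35(K221E), and that pairing couples in mammalian cells as well as in oocytes. You need no additional experiment to accept it.

Hold both oocytes at the same potential, step one, and measure the change in current in the other. Subtract the baseline, then divide the size of that junctional current by the voltage difference between the cells to obtain conductance. Repeat in the opposite direction, and process your background controls identically. Show the values for individual pairs, and state the RNA dose and pairing time.

If the mixed pairs stand clearly above the controls, conclude that the two variants form functional channels together, and pass that result to your lab.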